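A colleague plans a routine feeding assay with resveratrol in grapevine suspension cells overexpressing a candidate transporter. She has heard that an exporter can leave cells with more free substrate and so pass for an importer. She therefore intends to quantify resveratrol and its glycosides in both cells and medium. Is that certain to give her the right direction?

The plan is sound, but it cannot guarantee the direction. The misleading rise is known for heat-induced, tagged NtPDR3 in tobacco BY-2 cells given 20 µM fraxetin for an hour. For grapevine, that is a reason to look for conjugates by comparing fed and unfed cells. Where they are substantial, free resveratrol alone will miss much of what the cells keep.

She should match density and induction, then add up moles of all forms in cells (C) and medium (M). Provided that recovery, (C + M)/dose, is similar between lines, a lower C/(C + M) with more compound outside makes export the best bet.

It falls short of proof because conjugation traps compound, so cells that conjugate less also retain less. With substantial conjugation and no independent evidence, it is worth first comparing conjugating and hydrolysing activities in lysates. Matching activities would support export, although lysates lose the cell's compartments. A mismatch would call for an inactive transporter or vesicle assay.

She should go ahead, and describe lower retention as probable export pending independent confirmation.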